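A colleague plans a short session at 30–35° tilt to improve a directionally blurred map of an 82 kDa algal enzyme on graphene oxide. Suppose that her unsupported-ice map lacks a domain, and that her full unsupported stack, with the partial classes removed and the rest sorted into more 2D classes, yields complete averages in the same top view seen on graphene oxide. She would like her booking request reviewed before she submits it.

The request is sound. Tilting is premature when an unsupported dataset has been dismissed on the strength of its truncated map alone. In the case of kinesin-binding protein, such data contain a smaller population of whole molecules, and adding their different orientations repairs the graphene oxide reconstruction.

Her plan already accounts for that search, and the complete particles it yields only duplicate the top view. Merging them would raise the particle count while leaving the same directions empty. Further untilted images from that preparation would be expected to do likewise. Whatever makes the enzyme lie this way, she needs another source of angles, and tilting provides one.

Its mass is no reason to refuse. Although a tilted specimen gives less signal and the benefit varies, 30–35° can substantially improve isotropy for proteins under 100 kDa. A short session is the right commitment, followed by the usual motion correction, per-particle defocus estimation and assessment of directional resolution.

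She should submit the booking as written and collect the tilted set.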